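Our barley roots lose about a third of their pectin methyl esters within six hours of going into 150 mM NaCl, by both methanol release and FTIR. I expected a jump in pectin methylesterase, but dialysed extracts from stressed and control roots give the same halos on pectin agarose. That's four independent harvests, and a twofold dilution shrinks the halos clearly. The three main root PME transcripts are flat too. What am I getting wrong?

You're probably equating extractable enzyme with activity in the wall. Your halos argue against a large increase in PME, but dialysis and a fixed assay buffer erase ionic regulation.

1. Most likely, salt frees existing PME from pectin and stimulates it, so put the salt in the assay. Split each dialysed control extract across gels containing 0, 50 and 150 mM NaCl, with boiled-extract blanks. Keep buffer sodium low, since citrate-phosphate can supply 100 mM. Or run the series by methanol release at pH 5.5.
2. Salt also alkalinises the apoplast, favouring many PMEs. Repeat that series at pH 6.5, then test whether buffering roots at pH 5.5 with 10 mM MES reduces ester loss.
3. Extraction may separate PME from inhibitors or leave an isoform behind. Extract with 1 M KCl, dialyse, and assay the pellet too.

Activation in the root remains an inference, so check whether the PME inhibitor epigallocatechin gallate (try 50 µM) reduces ester loss.

If those show nothing, salt-treat unheated, isolated control walls alongside boiled ones. Extra methanol from only the unheated walls would show that resident enzyme suffices.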